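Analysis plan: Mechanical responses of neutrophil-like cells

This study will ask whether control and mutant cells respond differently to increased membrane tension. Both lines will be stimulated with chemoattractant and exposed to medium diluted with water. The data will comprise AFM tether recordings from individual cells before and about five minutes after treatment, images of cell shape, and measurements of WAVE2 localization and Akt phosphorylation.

**Dose qualification.** A condition will count as elevated tension only if force rises reproducibly within cells. Dilution cannot substitute for this measurement, because stimulated HL-60 cells can retain force and polarity at 140 mOsm, although both should change at 70. We will pilot that range at constant chemoattractant, adding V(C₀/C − 1) of water to volume V to move from osmolarity C₀ to C. The mildest qualifying dose will be used. Existing evidence is sparse and conflicts across laboratories, so anyone applying this plan should repeat the pilot.

**Processing.** We will exclude multistep traces and tethers persisting past 15 seconds. Breakage force F will yield apparent tension F²/(8π²B), with bending rigidity B fixed at 2.7 × 10⁻¹⁹ J.

**Comparisons.** Genotypes will be compared both before and after treatment, since strong shocks can erase baseline differences.

**Validation.** Effective doses should displace WAVE2 and increase Akt S473 phosphorylation in controls. Downstream conclusions will require confirmation by 40% radial stretch against cells plated on pre-stretched substrate.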